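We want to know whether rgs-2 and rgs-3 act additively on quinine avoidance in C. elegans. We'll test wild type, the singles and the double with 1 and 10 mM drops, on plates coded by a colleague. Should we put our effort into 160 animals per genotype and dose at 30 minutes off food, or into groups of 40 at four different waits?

Scorer bias is the usual worry with reversals, but your coded plates take care of that. I'm more concerned that the first design gives mildly and severely altered animals the same time to show what they can do. Until a slow response arrives, it is indistinguishable from none. When β-galactosidase is injected into mouse brain ventricles, next-day staining suggests that it has missed the hippocampal neurons, yet they stain at 48 hours.

Your latecomer is the double mutant. Both singles go from poor avoidance to hypersensitivity by 30 minutes off food. The double takes about 45 to become as hypersensitive to 1 mM, and 60 to avoid 10 mM normally. Your large sample could convince you that the mutations suppress each other.

Take the second design, with waits of 10, 30, 45 and 60 minutes, spread over three days. Use fresh animals, buffer controls and wild type at every wait, since normal avoidance falls off food too. Subtract the matching wild-type fraction, extend any series that is still rising, and judge additivity from the whole curves.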